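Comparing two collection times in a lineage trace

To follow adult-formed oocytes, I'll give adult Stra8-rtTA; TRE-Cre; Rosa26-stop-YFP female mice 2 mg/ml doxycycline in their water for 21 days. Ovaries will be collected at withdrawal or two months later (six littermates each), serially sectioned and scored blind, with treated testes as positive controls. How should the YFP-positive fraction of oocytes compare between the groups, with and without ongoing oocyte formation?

Doxycycline clears within days, so a two-month chase should effectively end induced labelling. For a rough illustration, a steady pool of 3,000 oocytes gaining 20 daily would acquire about 400 labelled cells during treatment, then 1,200 unlabelled ones. With random loss, the labelled fraction would fall from about 13% to 9%.

Leaky Cre could mark existing oocytes, particularly because they expressed Stra8 in fetal life. Even a few percent would matter when interpreting positive cells as new, and untreated littermates would measure that background. However, fetal leak contributes equally to both groups, while continuing leak raises the later fraction. Neither mimics dilution.

Selective loss could mimic it if labelling favoured growing follicles, which turn over within the chase. Scoring primordial follicles separately addresses this.

With ongoing formation from transiently Stra8-positive precursors, the YFP-positive fraction should be above background at withdrawal and lower two months later, provided labelled and unlabelled oocytes are lost at similar rates. It could instead persist or rise if self-renewing precursors were labelled. Without formation, it should be near zero, or at a similar background level, in both groups, even as total oocyte numbers fall.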